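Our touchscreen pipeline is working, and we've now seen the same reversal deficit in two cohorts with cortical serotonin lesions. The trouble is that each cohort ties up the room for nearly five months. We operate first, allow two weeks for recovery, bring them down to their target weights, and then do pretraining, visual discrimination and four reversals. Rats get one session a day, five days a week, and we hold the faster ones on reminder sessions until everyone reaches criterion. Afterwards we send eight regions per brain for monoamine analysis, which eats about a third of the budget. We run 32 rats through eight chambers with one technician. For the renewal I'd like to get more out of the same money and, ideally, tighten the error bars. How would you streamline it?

I'd first change the monoamine analysis. Assuming these are local 5,7-DHT lesions, five months is too late to verify them. Serotonin can return to sham levels in orbitofrontal cortex by about three months, and partly recover in medial prefrontal cortex, probably through axonal regrowth. Instead, assay a separate cohort with identical infusions, collected when reversals begin. Four to six lesioned rats and as many shams should reveal a large depletion, but check against your own variance. Don't exclude behavioral rats for normal final values.

Next, let each rat advance as soon as it reaches criterion. Waiting for the slowest wastes chamber time, and unequal overtraining can add variance to reversal scores. Start new rats as slots open, in balanced sham and lesion blocks, and record time since surgery.

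- Reanalyze both cohorts to see which reversals carry the deficit. If the first two give the same effect and precision, drop the rest.
- Cut monoamine analysis to the target, a neighboring cortical region and one distant control, each compared with shams. With per-sample pricing and fewer brains, that frees most of your assay budget, less the extra rats. Bank the rest at minus 80, collecting at a fixed interval after surgery.
- Spend the savings on weekend cover. Seven-day testing fits the same sessions into nearly 30% less time.
- Do recovery and weight reduction while the previous block is testing, so the chambers stay full.

For tighter error bars, consider pretraining before surgery, then matching groups on performance and using it as a covariate. This also brings reversals closer to the lesion. You could train through discrimination too, adding a brief retention test before reversal. But the original learning would then happen with serotonin intact, which could weaken your deficit, so keep surgery before discrimination unless you pilot the change.

Before writing the renewal, replay your existing records without the reminder sessions and later reversals. That gives you a defensible estimate of the weeks saved.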